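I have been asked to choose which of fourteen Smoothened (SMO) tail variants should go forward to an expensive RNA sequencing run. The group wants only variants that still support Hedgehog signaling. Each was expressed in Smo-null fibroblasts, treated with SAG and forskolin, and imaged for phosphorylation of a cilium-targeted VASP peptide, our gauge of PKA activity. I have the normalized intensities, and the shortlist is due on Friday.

I cannot build this shortlist from low phospho-VASP alone. SMO W622A/R632A/R633A would pass that filter, because it suppresses the reporter although it cannot induce Gli1. I will request Gli1 qPCR for every variant, select on induction, and record suppression separately.

For weakened suppression, my reference should be A635S, which is designed to make SMO's PKA pseudosubstrate a real substrate. Labs have had mixed results here, so I will check both mutants against our null and wild-type cells before relying on either as a benchmark.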